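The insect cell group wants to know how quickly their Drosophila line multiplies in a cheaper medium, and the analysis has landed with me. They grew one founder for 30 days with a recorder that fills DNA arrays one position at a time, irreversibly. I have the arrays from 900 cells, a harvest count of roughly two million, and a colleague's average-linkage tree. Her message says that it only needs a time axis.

How I get that time axis matters more than anything else here. Average linkage is UPGMA, and locking its branching while a Bayesian editing model refits the lengths can inflate growth twofold or more. The suspected reason is that wrongly grouped cells share few leading edges of their arrays, so their ancestors must be almost blank. The model can't regroup them, so it packs divisions into the first days.

My first choice is to let the branching move along with the dates. I'll set up SciPhy in BEAST 2 with an editing rate for each array, unequal insertion probabilities, a birth-death-sampling prior and a 30-day origin. I should budget around two weeks. A random subset of cells should be quicker, though less precise.

If I can't get the machine time, I'll rebuild UPGMA from distances that respect edit order, multiply each branch by 30 over the root height, and fit the population model without touching those times. I would have to warn the group that the interval ignores tree uncertainty and the dates may run early. I'd also look for arrays that filled early and ask whether editing changed during the culture, since either could spoil the scaling.

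Next comes sampling. The counted fraction is 900 in two million, or 0.00045, but capture and filtering may be uneven, and imposing it can bias growth. I'll estimate it as an effective parameter and do a second run at 0.00045 for comparison.

The number to send back is r, births minus deaths, with its interval. The tree can't separate birth, death and sampling individually.

Before sending it, I'll compare exp(30r) with two million and ln(2)/r with doubling times known for this line. Any time-varying model gets both checks too, because an absurd early burst can still hit the right total. This advice has little testing behind it, and errors in fly cells could differ in size or direction.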